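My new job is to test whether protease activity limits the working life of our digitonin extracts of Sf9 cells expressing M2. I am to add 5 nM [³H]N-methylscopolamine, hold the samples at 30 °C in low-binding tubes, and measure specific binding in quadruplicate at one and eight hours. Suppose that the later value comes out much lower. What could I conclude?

I would be using occupancy to count intact molecules, with the first reading as my baseline. That works only if the system has already equilibrated. Otherwise, a population that is slowly loosening its grip gives up ligand without losing a single member, and looks just like one being destroyed.

At 5 nM I am below the equilibrium Kd of about 10 nM, so my signal is very sensitive to affinity. I could blame proteases for a drop that involves no cleavage, and recommend short assays that overestimate binding.

A drop is in fact expected here. Binding to this preparation overshoots at around 20 minutes, then settles to a nonzero value that holds from 9 to 21 hours, apparently by redistribution to lower affinity. My two points would span that descent, so they could establish nothing about proteolysis.

I will extend the series to 9, 15 and 21 hours and add concentrations near and above Kd. Persistent decline would suggest inactivation, though not its cause. A plateau would favor redistribution, and I can test for a labile subset by adding saturating ligand late, which should refill weakened sites but not destroyed ones. My baseline for any stability measurement will be the plateau at about 15 hours.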